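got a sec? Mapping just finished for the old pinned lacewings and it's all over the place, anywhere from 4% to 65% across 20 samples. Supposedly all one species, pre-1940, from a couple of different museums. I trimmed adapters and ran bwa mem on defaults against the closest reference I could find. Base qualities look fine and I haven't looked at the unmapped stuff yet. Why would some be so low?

My best bet is that the low ones simply contain less lacewing DNA and more from mould, bacteria or people. That spread is common in old pinned insects, but your mapping may be widening it. I'd consider these, in order:

1. Foreign DNA varies with how each specimen was dried and stored. Run about 100,000 unmapped reads per sample through Kraken2 and BLAST a few dozen. Lots of microbial or human hits would confirm it, and remapping won't recover those. Unclassified reads may still be lacewing.

2. The worst samples may have very short inserts or leftover adapter dimer. Default bwa mem struggles with short, damaged reads and drops anything under about 30 bp. Trim poly-G tails, merge pairs with fastp or AdapterRemoval, keep reads of at least 30 bp, and try bwa aln with -l 1024 -n 0.01 -o 2.

3. The reference may be too distant. That lowers every sample, but hits those with the shortest fragments hardest. The relaxed settings help, and a draft assembly from a fresh specimen of your species would help more.

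4. Some could be a different species, which is quite plausible in lacewings, especially Chrysoperla. Look for samples with decent read lengths but more mismatches to the reference, counting only transversions to avoid damage. COI will catch gross misidentifications, though it may miss cryptic species.

The quickest way in is to plot mapping rate against median insert length, coloured by museum. A trend with length suggests degradation, while a split by museum suggests storage, batch or identification. Then classify and remap a subsample from your three worst and three best before redoing all 20.

If it looks like degradation, check within each museum whether the worst are the heavier-bodied specimens, often females, which may decay for longer before drying. Evidence for this in tiny insects is mixed, and it may not hold for lacewings.

If the poor samples stay low, judge them on coverage after removing duplicates. A 4% library with plenty of complexity, which preseq can estimate, may be worth deeper sequencing or capture, whereas one that's mostly duplicates needs a new library or another specimen.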